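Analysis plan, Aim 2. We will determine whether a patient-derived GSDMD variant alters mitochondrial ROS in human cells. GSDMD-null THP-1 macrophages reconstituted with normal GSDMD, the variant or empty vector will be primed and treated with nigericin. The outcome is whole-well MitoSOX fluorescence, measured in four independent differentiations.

A direct comparison could miss a defect, because whichever line ruptures most loses the most signal. All conditions will therefore be run with and without 5 mM glycine, maintained from one hour before stimulation through reading, to restrain lysis while GSDMD pores remain functional. Protection is unverified in these lines, so interpretation requires comparable LDH release under glycine. Failing that, we will reduce the dose or duration. Blank-subtracted signals will be divided by matched unstimulated values, and the line-by-glycine ANOVA interaction will test whether preventing rupture exposes a difference.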